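Does a label reach everything it is said to reach? The mouse line TgHoxa3-Cre supposedly marks and deletes genes in hindbrain segments five and six, but skips the rear of six. Neurons born there keep working, so mutants look misleadingly mild. Any treatment whose reach is taken on trust can be underrated this way.

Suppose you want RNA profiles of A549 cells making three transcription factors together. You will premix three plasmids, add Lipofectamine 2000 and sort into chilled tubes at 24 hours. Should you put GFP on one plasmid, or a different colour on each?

The first option trusts the mixture to act in every green cell, and cells that escape part of a treatment dilute its effect. Those lacking a factor correspond to the skipped neurons, so genes needing all three will look less responsive than they are. Here, though, there is no anatomical boundary to map, and each cell must be checked.

We recommend three colours. Although lipofection delivers thousands of plasmid copies per cell, only about half of expressing cells detectably express all three, for unknown reasons, and extra DNA does not help. Bring single-plasmid samples for compensation, plus three controls that each omit one plasmid for setting thresholds. Book enough time to collect only live single cells above all three thresholds.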